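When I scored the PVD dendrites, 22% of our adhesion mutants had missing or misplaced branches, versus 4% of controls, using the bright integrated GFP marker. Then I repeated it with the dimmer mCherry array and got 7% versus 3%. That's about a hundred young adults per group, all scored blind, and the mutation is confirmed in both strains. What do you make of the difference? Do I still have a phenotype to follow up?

Possibly, but it's unconfirmed. My best bet is that the GFP transgene enhances a weak mutant defect, through overexpression or its insertion site. Matched controls won't cancel this if mutants are more susceptible. The GFP difference is convincing, whereas 7% versus 3% is inconclusive at this sample size.

1. Check visibility first, since dim mCherry can hide fine branches. Combine both markers and score each channel in the same mutants. Defects seen in both, at around 22%, implicate the GFP transgene, while GFP-only misplaced branches suggest detection.
2. Outcross the GFP mutant strain to check for a background modifier.
3. Test whether one GFP copy gives fewer defects than two. Mate homozygous GFP mutant males to unmarked mutants and score fluorescent progeny, making controls likewise.
4. Test an independent bright integrant, with about 300 animals per group, since mosaic arrays complicate scoring.

If rescue or a second allele confirms the gene's role, it's worth pursuing, even if only in a sensitized background.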